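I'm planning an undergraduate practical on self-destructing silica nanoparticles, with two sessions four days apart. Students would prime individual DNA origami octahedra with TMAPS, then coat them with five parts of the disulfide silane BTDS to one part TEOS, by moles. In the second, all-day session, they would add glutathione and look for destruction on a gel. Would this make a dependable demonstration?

I wouldn't count on it. On origami crystals, that coating withstands glutathione, perhaps because TEOS gets incorporated faster. After TMAPS, have students add BTDS alone, at 125-fold molar excess over nucleobases, and rotate for the four days.

Research groups report differing outcomes for blends, so rehearse both recipes at the same dose and duration. Allow three hours with or without fresh 10 mM glutathione, wash, then allow three magnesium-free hours before running the gel beside bare octahedra. Only glutathione-treated coatings should fail. Use BTDS alone for the main demonstration.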